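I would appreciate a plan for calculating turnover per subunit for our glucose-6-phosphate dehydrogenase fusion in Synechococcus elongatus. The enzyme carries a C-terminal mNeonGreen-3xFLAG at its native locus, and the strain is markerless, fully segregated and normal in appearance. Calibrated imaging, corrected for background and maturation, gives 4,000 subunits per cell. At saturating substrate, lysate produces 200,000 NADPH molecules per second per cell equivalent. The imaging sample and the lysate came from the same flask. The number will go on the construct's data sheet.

Your activity and your count come from the same flask, so both describe the tagged enzyme in the tagged strain. You can divide one by the other directly.

An abundance correction is needed when a fusion count stands in for the amount in wild-type cells. This tag can roughly halve protein levels in S. elongatus, so such counts are provisionally doubled. Your calculation involves no wild-type cells. Any reduction in enzyme amount is already reflected in both measurements, and doubling the count would credit the activity to molecules that were never in the assay.

1. Check the lysate by western blot for free fluorophore. You want the fluorescence to represent intact fusion, since a cleaved tag would inflate the count.

2. Confirm the cell equivalents. Count the cells that went into the lysate and account for incomplete breakage, because enzyme left in unbroken cells contributes to imaging but not to the assay.

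3. Verify that you used initial rates, that they scale with the amount of lysate, and that you subtracted a blank without glucose-6-phosphate. Account for any extra NADPH made downstream by 6-phosphogluconate dehydrogenase. Keep redox conditions consistent, as the cyanobacterial enzyme is redox regulated.

4. Divide activity per cell by subunits per cell. If the checks leave your inputs unchanged, the result is 200,000 / 4,000 = 50 per subunit per second.

5. Repeat with independent cultures, always pairing imaging and activity from the same harvest. Calculate turnover for each culture, then report the mean and spread.

On the data sheet, give an apparent turnover of about 50 per second for the fusion in lysate, together with the temperature, pH and substrate concentrations. List the strain's abundance as 4,000 subunits per cell, just as you measured it.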